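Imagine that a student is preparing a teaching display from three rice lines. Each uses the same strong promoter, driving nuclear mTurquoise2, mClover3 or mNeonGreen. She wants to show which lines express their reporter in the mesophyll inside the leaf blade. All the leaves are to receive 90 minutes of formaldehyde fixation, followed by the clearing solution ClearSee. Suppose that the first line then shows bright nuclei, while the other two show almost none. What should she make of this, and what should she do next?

Such images arise when a shared preparation preserves one fluorescent protein much better than others. In rice leaf blade mesophyll, brief fixation and ClearSee leave nuclear mTurquoise2 bright, mClover3 hard to detect and mNeonGreen barely visible.

Question 1. Can she label the two dim lines as non-expressing?

She cannot, because expressing lines would look like this too. The bright mTurquoise2 shows only that the preparation suits that protein. For a reporter or tissue of unknown behaviour, she would first compare live, fixed-only and cleared pieces of a known positive with matching wild type before believing a negative.

Question 2. How should she prepare the mClover3 line?

She should scrape the leaf surface with a razor and extend fixation to three hours, which gives strong signal. Segments 5 mm long go into 4% formaldehyde, newly made from paraformaldehyde, plus 0.1% Silwet L-77. They are fixed at room temperature under a vacuum that is released and reapplied five times at first and every 15 minutes thereafter. After two one-minute washes in phosphate-buffered saline (PBS), they are gently agitated at room temperature in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v). Clearing takes from four days, for young leaves, to four weeks, with a change of solution every one to three days. The mTurquoise2 line needs only 1.5 hours of fixation in this recipe.

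Question 3. Will the same adjustment recover mNeonGreen?

It will not, and even overnight fixation is inadequate in this tissue, for reasons that remain uncertain. She should scrape the top of a living 4 cm segment two or three times, place it in PBS and mount the exposed face towards the objective. She must confirm that mesophyll cells survived, and use similarly scraped wild type to recognise autofluorescent structures. Her display should use live images for mNeonGreen and cleared images for the other two.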